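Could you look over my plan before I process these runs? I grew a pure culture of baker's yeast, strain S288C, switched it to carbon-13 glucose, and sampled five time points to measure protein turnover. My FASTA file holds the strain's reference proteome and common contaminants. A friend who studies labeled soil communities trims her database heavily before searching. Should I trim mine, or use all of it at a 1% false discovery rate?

Use all of it. Strict trimming pays off when a database is assembled from de novo readings of the spectra, because equal-mass errors can then steal matches from correct peptides, beyond the reach of later filtering. Your sequences come from your strain's reference proteome, so they include no rivals fitted to your data. Cutting entries would just risk losing real proteins. Run a normal tryptic search with decoys at your planned 1% rate, quantify the labeled fraction of each peptide over time, and fit turnover rates with a correction for growth.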